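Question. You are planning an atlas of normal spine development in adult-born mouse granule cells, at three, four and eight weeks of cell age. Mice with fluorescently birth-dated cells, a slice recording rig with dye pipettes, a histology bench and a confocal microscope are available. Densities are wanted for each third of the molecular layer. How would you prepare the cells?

Model answer. The options differ in how much a cell experiences before fixation. Living cells respond to manipulation, and the response gets recorded as normal biology. For example, cells separated for RNA sequencing make heat shock transcripts even in the cold.

Slicing and dye loading are the corresponding manipulations. Although slicing adds spines in CA1, brightly filled three-week-old granule cells can fall about 45% below perfusion-fixed density, possibly through retraction. The atlas would start too low.

I would therefore perfuse at every age, use one spine-targeted marker at comparable brightness, and count by layer. Treatment ratios at a single young age roughly survive filling, but the deficit is not established for mature cells, so it cannot be assumed to cancel across ages. Any filled cells would be reported separately and never pooled into the curve.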